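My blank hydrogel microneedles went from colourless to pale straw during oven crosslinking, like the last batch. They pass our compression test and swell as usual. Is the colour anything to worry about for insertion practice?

No, go ahead and use them. A pale straw tint is common after oven crosslinking and usually reflects slight thermal reactions in the polymer. Since it matches the last batch, and both compression and swelling are normal, there is no reason to expect poorer insertion.

For practice, fold Parafilm M into eight layers, about 1 mm in total, and lay it on a firm, flat support. Press the array in for 30 seconds, using around 30 N if you have a texture analyser or force gauge. Then unfold the film and count the holes in each layer under a microscope. Each layer is roughly 125 µm thick, so 600 µm needles typically pierce two or three. If you are using thumb pressure, rehearsing on a kitchen scale helps, as 30 N reads about 3 kg.

Keep the arrays sealed with desiccant until you need them, because absorbed moisture softens the tips, and use a fresh one whenever you want to compare results.

The colour would only deserve attention if a batch came out distinctly brown or patchy, turned brittle or swelled differently. In that case, check the curing time and put an independent thermometer on the shelf to look for overheating. A photo of this batch on white paper will give you a handy reference for what normal looks like.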